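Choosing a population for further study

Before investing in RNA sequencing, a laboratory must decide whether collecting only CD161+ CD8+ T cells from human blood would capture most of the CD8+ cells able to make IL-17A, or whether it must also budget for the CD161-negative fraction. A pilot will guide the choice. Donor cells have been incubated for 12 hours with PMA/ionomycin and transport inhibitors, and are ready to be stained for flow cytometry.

The customary protocol stains CD161 before fixation, which exaggerates the number of producers lacking it. Strong stimulation reduces surface CD161, apparently by internalization, so the laboratory could end up paying to pursue a population partly created by its assay.

The remedy is to detect CD161 after permeabilization. Label dead cells, CD3 and CD8, treat with a Foxp3/transcription factor buffer set, and block Fc receptors. Apply clone DX12 and anti-IL-17A together in permeabilization buffer for 30 minutes at 4°C, then wash twice and acquire. Provisional coverage is the number of CD8+ T cells positive for both markers divided by the number positive for IL-17A. Because the extent of recovery is poorly established, check both staining orders against unstimulated cells from a few donors.

This figure includes surface and intracellular CD161, some of which could be newly made protein trapped by the inhibitors. Since the final collection depends on expression before activation, confirm the choice by sorting resting CD161+ and CD161-negative cells, stimulating them separately, and measuring IL-17A directly.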